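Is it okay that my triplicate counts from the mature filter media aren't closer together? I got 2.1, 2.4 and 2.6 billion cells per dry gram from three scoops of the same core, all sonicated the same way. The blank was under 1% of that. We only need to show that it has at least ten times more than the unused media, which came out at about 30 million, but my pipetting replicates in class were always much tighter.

Yes, those are good triplicates. They average about 2.4 billion cells per gram with a coefficient of variation of about 11%, which is tight for filter media, and your blank is negligible.

Your class replicates mostly measured pipetting error in a well-mixed liquid. Separate scoops also include real patchiness in the biofilm, along with variation in sonication, counting and dry weight, so you should expect a wider spread.

The comparison you need is comfortably met. The mean is about 80 times the unused media, and even your lowest count is 70 times higher. The unused media would have to be seven times higher than you measured before the tenfold requirement came into question, so there is no reason to repeat anything.

You could report it as "Mature media contained 2.4 ± 0.3 billion cells per dry gram (mean ± SD, three subsamples of one core), approximately 80 times the count on unused media." Calling them subsamples makes it clear that the spread describes that core rather than the whole filter. If you plot the result, show the three individual points on a log axis so the unused media stays visible beside them.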